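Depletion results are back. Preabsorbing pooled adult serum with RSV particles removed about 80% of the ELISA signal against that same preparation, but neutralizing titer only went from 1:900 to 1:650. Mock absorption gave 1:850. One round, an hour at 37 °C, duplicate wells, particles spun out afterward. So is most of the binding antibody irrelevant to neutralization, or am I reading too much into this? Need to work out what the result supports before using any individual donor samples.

You're reading a little too much into it. The result supports saying that this preparation removes most of the antibody detectable against itself while leaving most neutralizing activity behind. It doesn't show that the removed antibodies are irrelevant. Against the mock, 1:650 is only a 1.3-fold drop, within normal assay variation, so you can't yet say whether any neutralizing activity was removed.

The likeliest explanation is that the particles carry little prefusion F, the target of most neutralizing activity in adult serum. F refolds irreversibly, so sonicated virus or virus refrigerated for a few days can display largely postfusion F, along with exposed N and host proteins. Using the same material for absorption and ELISA would hide that gap. The rate may vary by strain, so test the particles with a prefusion-specific antibody such as D25 alongside palivizumab, with stabilized prefusion F as a control. If only palivizumab binds the particles well, harvest fresh virus without sonicating and use it that day. If it must keep, fix it at harvest with about 0.05% formaldehyde for 12 to 24 hours at room temperature, dialyze into 550 mM NaCl and store at −80 °C. Recheck both antibodies, since overfixation destroys binding, and verify inactivation.

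Incomplete absorption comes next, since one round may exhaust the available antigen. Try three rounds with fresh particles at 4 °C, all on harvest day if they're unfixed. Also, if the 80% is a fall in OD at one dilution, it isn't an 80% fall in antibody, so compare full titration curves. Leftover virus or shed antigen could distort both assays, which you can check by processing particles without serum and testing that supernatant.

The quickest discriminating experiment is to run your existing absorbed and mock sera on a stabilized prefusion F ELISA. If that titer has barely changed, you simply left the important antibodies behind. If it has fallen substantially, look at anti-G antibodies or a small, potent residual population.

Before using donor samples, I'd absorb the pool with bead-bound prefusion F, postfusion F, particles and blank beads, matching dilution throughout. Measure binding and neutralization after each round, in three independent runs. Prefusion F should cut neutralization severalfold, giving you the positive control you currently lack. Move on once depletion plateaus reproducibly, and use the beads for the donors if the particles remain inefficient.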